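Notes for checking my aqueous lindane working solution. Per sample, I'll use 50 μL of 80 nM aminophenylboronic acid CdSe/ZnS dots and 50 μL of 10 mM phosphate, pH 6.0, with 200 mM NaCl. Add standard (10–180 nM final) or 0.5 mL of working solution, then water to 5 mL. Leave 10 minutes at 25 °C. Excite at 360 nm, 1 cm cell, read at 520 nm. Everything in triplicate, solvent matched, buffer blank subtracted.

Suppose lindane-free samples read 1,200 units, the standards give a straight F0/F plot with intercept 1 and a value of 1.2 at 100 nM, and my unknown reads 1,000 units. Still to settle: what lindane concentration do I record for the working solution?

The calibration is F0/F = 1 + K[lindane], with K = 0.2/100 nM, or 0.002 per nM. The unknown gives 1,200/1,000 = 1.2, corresponding to 100 nM in the assay mixture, well inside the standard range. Since 0.5 mL was made up to 5 mL, the working solution is ten times as concentrated, provided that it behaves like the standards.

One possible concern is that lindane dims the signal by absorbing light. A drop of this size would need a combined absorbance at the two wavelengths of roughly 0.16 in a 1 cm cell, implying an absorption coefficient above a million per molar per centimetre at 100 nM. Lindane is a saturated chlorocarbon with essentially no absorption at 360 or 520 nm. Any absorption by lindane would also be identical in a standard of equal concentration, so it would cancel.

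Another is whether the unknown brings something that the standards lack. The final phosphate is only 0.1 mM and buffers weakly, so an acidic, alkaline or metal-containing sample could alter the emission. Here, however, the sample is simply aqueous lindane, which is neutral and does not ionise, and the solvent is matched. Every tube has the same 0.8 nM dots, 2 mM NaCl, temperature and waiting time, so no appreciable mismatch is expected. Subtracting the buffer blank removes additive background, which would not otherwise cancel in the ratio. The inferred concentration is also well below lindane's water solubility of roughly 25 μM, so undissolved material is not a concern.

The concentration to record for the working solution is 1.0 μM lindane, or about 0.29 mg/L, from 100 nM in the cuvette multiplied by the tenfold dilution. Two significant figures are appropriate, since a 1% error in the intensity ratio shifts the result by about 6%.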